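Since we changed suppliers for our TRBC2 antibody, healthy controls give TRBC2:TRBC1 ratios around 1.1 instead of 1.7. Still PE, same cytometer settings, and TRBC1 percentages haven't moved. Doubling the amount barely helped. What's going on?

The new antibody is probably missing about a third of your TRBC2 cells. A ratio of 1.7 means roughly 63% TRBC2 and 37% TRBC1. With TRBC1 unchanged, 1.1 puts TRBC2 near 41%, leaving over 20% unaccounted for. Plot TRBC1 against TRBC2 on αβ T cells in your existing files and look for them in the double-negative quadrant.

I'd first suspect a weaker clone or dimmer conjugate, so compare the datasheets. Some TRBC2 clones, including SAM.2, can leave a smear of dim cells across your old gate, though performance varies between labs and you should test yours. Regating is fine if there is still a clear valley, but otherwise you need a better reagent.

Since doubling barely helped, it could also be blocked by something in your panel. CD3 and pan-TCRαβ antibodies bind the same complex and can interfere. The fix is to give the TRBC2 antibody a 15 to 20 minute head start, or change the competing clone. The new clone may also tolerate your processing less well, particularly if cells meet fixative or a fixing lysis buffer before staining. In that case, stain them fresh and acquire promptly.

You can separate these in one run with one healthy donor. Stain unfixed cells with the new TRBC2 antibody plus only CD4, CD8 and viability, then compare with the full panel added together, the full panel with TRBC2 added first, and your normal workflow. Include the old antibody if any remains, and compare within CD4+ lymphocytes so the gate is equivalent. Recovery in the minimal and TRBC2-first tubes indicates blocking, loss only in your normal workflow indicates processing, and low values throughout implicate the reagent.

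If it is the reagent, return to the old product, or send the supplier those plots and request another lot if the clone is unchanged. Hold off interpreting ratios until TRBC1 and TRBC2 together account for about 95% or more of healthy αβ T cells, and recheck any samples run since the switch, because this could mimic TRBC1 skewing. Normalizing to single-positive cells won't remove the bias.

Meanwhile, for healthy, unstimulated cells with two clean TRBC1 peaks, you can report the TRBC1-negative fraction of αβ T cells as inferred TRBC2. Use validated dual staining for patients, since TRBC1 alone can give spurious dim subsets and tumors may lack both chains.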